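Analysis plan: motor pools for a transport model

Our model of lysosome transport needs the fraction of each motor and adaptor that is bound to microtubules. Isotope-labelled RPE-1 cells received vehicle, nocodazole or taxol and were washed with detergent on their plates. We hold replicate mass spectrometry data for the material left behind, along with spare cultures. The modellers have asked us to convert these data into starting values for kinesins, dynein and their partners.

We will not use 1 − (nocodazole/vehicle) as a general estimate of binding. That formula requires everything apart from microtubules to hold a constant amount of protein, whereas the plates also retain nuclei:

Change in residue = gain on other structures − loss from microtubules.

Nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope. The formula would then hand the model a negative bound fraction, and rounding it to zero would wrongly abolish dynein transport.

1. We will verify dosing by tubulin staining, starting from 6 µM nocodazole for one hour and 6 µM taxol for 30 minutes. A few nocodazole-resistant microtubules are acceptable.
2. Repeat extractions will last five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Residues will be dissolved in 8 M urea and mixed equally.
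3. Each replicate must show nocodazole depletion of tubulin and either MAP4 or EML4. Dynein will play no part in quality control or serve as a reference.
4. We will rank normalised log2(drug/vehicle) ratios by nocodazole depletion, test sliding windows of ten proteins for microtubule annotation enrichment, and cut where ten consecutive windows lack it. Taxol enrichment is optional, since taxol displaces MAP4 and EB3.
5. Proteins that rise, especially alongside their partners, will be flagged as probably relocated, with binding undetermined.
6. We will image treated and control cells before and after extraction, examining the nuclear rim first. This matters because the fractionation evidence rests on one human line, and partner relocation is partly inferred.

The modellers will receive net changes, and flagged proteins will need independent binding measurements. Unchanged proteins will not be assigned zero either, because weak binders wash away.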